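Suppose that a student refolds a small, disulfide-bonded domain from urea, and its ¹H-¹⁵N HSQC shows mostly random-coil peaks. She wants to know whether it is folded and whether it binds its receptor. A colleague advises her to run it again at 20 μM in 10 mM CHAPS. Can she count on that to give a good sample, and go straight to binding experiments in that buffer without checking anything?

No. The refolded domain TGM-D1 goes from mostly random-coil peaks to many dispersed ones under those conditions, but other domains may not. She should make both changes and inspect the new HSQC before remaking anything. Even a good spectrum does not validate the buffer for binding. Labeled TGM-D1 in CHAPS shows no significant response to its receptor, TβRI, whereas unlabeled TGM-D1 without detergent weakens or erases most peaks of labeled TβRI, for reasons that remain unsettled. She should therefore test binding without detergent, adding 1.2 equivalents of unlabeled domain to labeled receptor and following intensities and shifts alongside a nonbinding control.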